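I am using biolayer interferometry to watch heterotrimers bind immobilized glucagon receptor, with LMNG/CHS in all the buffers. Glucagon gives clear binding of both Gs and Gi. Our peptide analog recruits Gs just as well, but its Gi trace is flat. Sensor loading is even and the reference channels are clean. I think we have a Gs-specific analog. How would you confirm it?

I would first put the receptor in a bilayer. In detergent, even with CHS, one ligand and G protein pairing can fail while the others work. Your glucagon control shows that the Gi is usable, but it cannot show how the analog-bound receptor behaves in a membrane. More sensors in the same buffer will not settle that.

Reconstitute part of your batch into nanodiscs, immobilize them, and use detergent-free buffer with empty discs as the reference. Measure both heterotrimers with no peptide, saturating glucagon and saturating analog. Judge each trace against the peptide-free nanodisc trace, and make sure glucagon still recruits Gi. Because binding does not establish activation, follow up with Gs and Gi activation sensors in cells.

Should the analog now recruit Gi, your flat trace depended on the environment. Should Gi stay unresponsive in both discs and cells while glucagon works, you have a good case for selectivity. The precedent for rescue is too slim to predict the outcome. Meanwhile, write that Gi binding was undetected in LMNG/CHS, possibly for lack of a bilayer.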